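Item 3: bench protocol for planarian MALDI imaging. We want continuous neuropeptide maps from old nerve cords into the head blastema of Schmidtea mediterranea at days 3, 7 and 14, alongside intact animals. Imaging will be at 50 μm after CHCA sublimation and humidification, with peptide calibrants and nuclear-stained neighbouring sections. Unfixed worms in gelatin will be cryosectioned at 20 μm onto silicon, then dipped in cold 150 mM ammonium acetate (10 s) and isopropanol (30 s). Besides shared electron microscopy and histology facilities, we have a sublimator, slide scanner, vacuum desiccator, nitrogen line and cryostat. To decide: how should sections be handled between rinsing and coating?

Cold ammonium acetate removes salts and is itself volatile, so it should leave little residue. Ten seconds limits peptide loss, although it does rewet unfixed tissue and its gelatin surround. Isopropanol then removes water and lipids and precipitates proteins. What else does that do? It leaves a brittle, porous section filled with solvent and attached to rigid silicon.

The obvious next step is the nitrogen line or desiccator. With either, a liquid surface retreats through the tissue and pulls on it, while the silicon prevents the section from shrinking freely. Planarians are mostly soft parenchyma around gut cavities, with no cuticle or skeleton, and gelatin shrinks differently from both. Cracking or lifting is therefore a real risk, particularly where the delicate early blastema meets old tissue.

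Would that matter at 50 μm? Fine cracks would average out, but a nerve cord spans very few pixels, so one tear could read as a gap in peptide signal. Damage that varied with blastema age could even resemble regeneration. Neighbouring stained sections would not share the same cracks, and calibrants correct only mass.

Gentler evaporation still leaves the meniscus, and freeze-drying from isopropanol is awkward because it freezes near −89 °C. The electron microscopy facility, however, probably has a critical point dryer. Isopropanol exchanges with liquid carbon dioxide, which can then be removed without any liquid surface crossing the tissue.

What else would that exchange remove? Carbon dioxide extracts some lipids, which is harmless here, and is a poor solvent for peptides. The mild warming matters little in dehydrated tissue. Extra time in alcohol is the likelier source of peptide loss, and no fixative is needed.

I would carry the sections straight from the rinse, still wet with isopropanol, into critical point drying, starting the exchange promptly, and then coat them. First compare spare day-3 sections with nitrogen-dried neighbours, through humidification and imaging. Keep critical point drying if it preserves the junction with usable cord signal, and use nitrogen if that proves equally intact or the dryer strips the peptides.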